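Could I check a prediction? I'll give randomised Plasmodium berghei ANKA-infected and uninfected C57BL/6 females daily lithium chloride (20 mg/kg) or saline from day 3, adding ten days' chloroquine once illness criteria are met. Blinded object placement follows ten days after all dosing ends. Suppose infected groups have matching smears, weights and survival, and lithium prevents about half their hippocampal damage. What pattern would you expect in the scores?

Object placement depends heavily on the hippocampus, and mice rescued from cerebral malaria with chloroquine can retain memory deficits, so less damage should mean better scores. Could lithium simply be altering exploration? Its half-life in mice is hours, so ten days clears it, and the uninfected lithium group checks for lasting effects. Matching smears, weights and survival also argue against milder illness or selective survival.

I'd expect both uninfected groups to prefer the moved object about equally, infected saline mice to score lowest, near chance, and infected lithium mice to do better. They will most likely fall in between, although saving half the tissue needn't restore exactly half the score.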